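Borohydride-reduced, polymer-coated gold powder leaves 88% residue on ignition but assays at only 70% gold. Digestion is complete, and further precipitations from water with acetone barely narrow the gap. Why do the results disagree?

Most likely the 18-point gap is sodium borate left from the borohydride. Ignition counts everything nonvolatile, so your powder is roughly 70% gold, 18% other ash, and 12% polymer and moisture. Borates are poorly soluble in acetone and come down with the particles each time, as can sodium chloride if you started from chloroauric acid.

The other candidates are polymer char, especially if you heated under nitrogen, and different moisture contents in the two portions. I'd check in this order:

1. Dry both portions identically and ignite in air at 600 to 650 °C to constant weight. If the gap closes, it was char or moisture.
2. Extract the residue with hot water, dry it and reweigh. A fall toward 70% confirms soluble salts, and an alkaline extract points to borate.
3. Measure sodium and boron in your existing digest against a blank, since borosilicate glass contributes both.

To remove the salts, dialyze against deionized water or use a 10 kDa centrifugal filter until the wash conductivity approaches that of your water, then freeze-dry and reassay. If the polymer is itself a sodium salt, some ash will persist. Meanwhile, calculate loadings from the 70% figure.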